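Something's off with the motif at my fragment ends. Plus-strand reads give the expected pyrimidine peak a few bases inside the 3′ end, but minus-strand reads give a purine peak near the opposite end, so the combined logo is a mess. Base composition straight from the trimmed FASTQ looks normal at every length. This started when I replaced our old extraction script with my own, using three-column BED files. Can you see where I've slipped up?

You've almost certainly lost the strand. A three-column BED has no strand field, so extraction returns the reference plus-strand sequence for every interval. For minus-strand reads, that is the reverse complement of the fragment, which turns pyrimidines near the 3′ end into purines near the 5′ end. Your normal FASTQ composition says the libraries are fine.

Regenerate six-column files from the alignments with `bedtools bamtobed -i reads.bam > reads.bed`, then extract with `bedtools getfasta -s -fi genome.fa -bed reads.bed -fo reads.fa`. You need both the strand in column six and the `-s` flag, so just appending the strand as a fourth column won't work. If you'd rather keep your own extraction code, reverse complement each minus-strand sequence exactly once. For paired-end data, use one interval per fragment, with the strand of the mate that matches the original molecule.

Check any end or flank calculations at the same time. BED starts are zero-based and ends are exclusive, so the 3′ base is at end minus one for a plus-strand read and at start for a minus-strand read. Asymmetric windows made with bedtools slop or flank also need `-s`. Once the sequences are oriented, line them up at their 3′ ends or make one logo per length, since mixed lengths will otherwise blur the peak.

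To confirm the fix, compare a few extracted minus-strand sequences with the same reads in the trimmed FASTQ. They should be identical apart from mismatches or clipped bases. Don't use the BAM sequence field for this, because it stores minus-strand reads in reference orientation. The two strand logos should then look alike, and you can combine them. Rerun anything else built from those three-column files too, particularly lesion positions and transcribed versus non-transcribed strand counts.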